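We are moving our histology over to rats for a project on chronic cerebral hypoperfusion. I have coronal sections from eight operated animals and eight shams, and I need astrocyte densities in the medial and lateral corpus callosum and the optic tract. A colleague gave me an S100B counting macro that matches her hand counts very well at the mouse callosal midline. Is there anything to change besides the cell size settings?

The marker itself may need changing. Matching hand counts shows that the macro finds stained cells, but both methods skip unstained astrocytes. Even within the mouse callosum, S100B can go from labeling almost every GFAP-positive cell at the midline to missing around a third laterally. That rests on limited mouse data, so find out directly what happens in your rats.

Label extra sham and operated sections with S100B, GFAP, SOX10 and DAPI. At fixed positions in each of your three regions, count the SOX10-negative cells positive for either astrocyte marker. Divide the number carrying S100B by this total, then do likewise for GFAP. These fractions are best cases, because some astrocytes may carry neither.

For each region, adopt the marker that scores high and about equally in both groups, even if that means abandoning the macro. If neither does, try validating ALDH1L1. For GFAP, count nuclei whose surrounding signal joins a soma or its processes. Describe your densities as marker-positive cells, and verify any surgery effect with a second marker.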